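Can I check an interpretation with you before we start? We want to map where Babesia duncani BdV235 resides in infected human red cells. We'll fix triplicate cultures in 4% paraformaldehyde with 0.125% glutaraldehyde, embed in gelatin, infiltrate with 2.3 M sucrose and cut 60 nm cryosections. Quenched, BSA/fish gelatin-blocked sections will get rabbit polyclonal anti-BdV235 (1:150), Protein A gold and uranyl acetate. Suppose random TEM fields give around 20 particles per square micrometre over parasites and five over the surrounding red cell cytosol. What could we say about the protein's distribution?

The five particles over host cytosol carry the interesting claim, so I would first ask whether anything could put them there without antigen. Glutaraldehyde leaves reactive groups on densely packed haemoglobin that could trap antibody, but you quench these, and BSA and fish gelatin reduce general sticking. Protein A binds human IgG, but any from blood or serum should lie mainly outside the cells or on their surface. Embedding gelatin stays outside intact cells, sucrose washes away, and uranyl acetate comes after labelling and gives deposits unlike uniform gold spheres. Haemoglobin's peroxidase activity is irrelevant to gold detection.

That leaves the polyclonal itself. Background on well-blocked cryosections is, roughly, a particle per square micrometre or less, so it would need to be several times that to explain all your host signal. An untested serum can do this, but nothing here makes it the likelier explanation. Uninfected red cells in the same sections will give you the matched figure at no extra cost.

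Could handling instead move real antigen out of the parasite? Lightly fixed, thawed sections can lose some soluble protein, but cross-linking precedes sucrose infiltration and cutting, and released protein would mostly disappear into the washes. That could shift the ratio somewhat, but is unlikely to create labelling across the host cell.

I would read the result as BdV235 being most concentrated in the parasite, with a lower-density pool probably exported into the red cell. Report the counts over neighbouring uninfected cells alongside it, since the export claim needs those to be well below five. The fourfold difference describes labelling density, so it does not mean that 80% of the protein is in the parasite: if host cytosol occupies four times the area, both compartments hold equal amounts of gold. Assigning an export route would require seeing gold consistently associated with vesicles or other identifiable structures.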